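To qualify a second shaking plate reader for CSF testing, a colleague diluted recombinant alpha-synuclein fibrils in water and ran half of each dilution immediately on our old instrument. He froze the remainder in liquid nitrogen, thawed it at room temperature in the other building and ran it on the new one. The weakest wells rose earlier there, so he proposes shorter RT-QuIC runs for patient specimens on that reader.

The speed may belong to the seeds. A single freeze in water can bring dilute fibrils up sooner, and further cycles add to this, although fibrils in CSF seem unchanged. Shorter runs could therefore miss slow patient specimens.

Keep the current duration and repeat with fresh dilutions on both readers. Include matching spikes in water and several donors' seed-negative CSF, because CSF is stimulatory in some laboratories and inhibitory in others. Let the slowest donor guide the run length, calibrate each reader in CSF, and regard concentrations compared between patients as rough.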